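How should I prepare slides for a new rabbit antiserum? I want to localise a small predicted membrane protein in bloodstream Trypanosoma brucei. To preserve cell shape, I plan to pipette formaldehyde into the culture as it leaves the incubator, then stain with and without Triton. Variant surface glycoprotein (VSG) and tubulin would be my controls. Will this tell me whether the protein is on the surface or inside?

Best answer: You could get two blank slides with the protein present on both. Fixing directly at 37°C leaves some proteins under the VSG coat invisible to antibodies, and 0.1% Triton X-100 does not bring them back. Your controls would miss this, since VSG still stains and so does tubulin in detergent. It happens with polyclonals against GPI-PLC and ISG-70. Your protein may behave differently, but an unknown target should get the cold procedure.

Before fetching the cells, set the centrifuge to 4°C and ice both your 6% paraformaldehyde and your buffer. PBS at pH 7.5 containing 10 mM glucose, 40 mM sucrose and 0.1 mM adenosine will do. Mix the warm culture at once with five volumes of that buffer and spin for 2 minutes at 11,000 g in the cold centrifuge. Take up the pellet in more ice-cold buffer, then add the same volume of fixative to reach 3%. Give it 10 minutes at 0°C without lifting it from the ice, since practical experience suggests that in-between temperatures cost signal.

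After two washes, settle the cells onto poly-lysine. Move to room temperature for an hour's block in 5% BSA plus 0.1 M methylamine, an overnight primary and an hour's secondary. As your protein could be internal, give one set 0.1% Triton during the block and primary.

Use GPI-PLC or ISG-70 as the positive control, and a null mutant of your target to show that the serum is specific. Staining that requires cold preparation but no detergent would suggest a shielded surface protein, although an exposed epitope sensitive to formaldehyde could look the same.

Prepare your first slides cold, and confirm any surface assignment with a label that cannot enter the cell.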